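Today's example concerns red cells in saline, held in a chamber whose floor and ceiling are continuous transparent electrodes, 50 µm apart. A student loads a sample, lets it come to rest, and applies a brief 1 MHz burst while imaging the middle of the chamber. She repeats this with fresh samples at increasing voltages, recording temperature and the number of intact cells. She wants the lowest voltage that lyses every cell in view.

Can we trust a measurement on resting cells? It fails over side-by-side planar electrodes, where negative dielectrophoresis pushes cells into weak-field refuges at the electrode centres. Her electrodes, however, are continuous facing plates. The field between them is uniform, so there is no such refuge.

She can read her data in the ordinary way. Plot the surviving fraction against voltage, take the lowest setting that leaves no intact cells, and confirm it with fresh samples. Check that the temperature stayed well below 50 °C, and report the plate spacing, frequency and burst length.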